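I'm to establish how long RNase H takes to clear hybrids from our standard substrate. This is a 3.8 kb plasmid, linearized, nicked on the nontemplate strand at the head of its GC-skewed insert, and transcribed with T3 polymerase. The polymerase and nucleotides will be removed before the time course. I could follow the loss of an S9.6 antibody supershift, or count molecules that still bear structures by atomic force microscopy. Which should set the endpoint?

New hybrids forming during digestion would be the obvious worry, but nothing will be left to make RNA. The real distinction is that one method sees the thing being removed, and the other sees the deformation it caused. A deformation can outlast its cause when the shifted part is free to make new contacts.

The nick gives my displaced strand that freedom. It often peels off into a self-paired flap, probably held by hairpins, which can remain after the RNA has gone. Counting forks and blobs would therefore overstate the surviving hybrid, and I might keep extending a digestion that had already finished.

I'll take loss of the supershift as the endpoint, and label the product "hybrid-free" without calling it duplex. RNA removal here can leave a single-stranded stretch of template beside the flap. To check for that, I'll digest a fresh aliquot with RNase H and S1 at once, keeping S1 too dilute to do much to nicked, untranscribed DNA. A gap should show as more breakage than with S1 alone, with one tight band ending at the nick and a spread of downstream fragments.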